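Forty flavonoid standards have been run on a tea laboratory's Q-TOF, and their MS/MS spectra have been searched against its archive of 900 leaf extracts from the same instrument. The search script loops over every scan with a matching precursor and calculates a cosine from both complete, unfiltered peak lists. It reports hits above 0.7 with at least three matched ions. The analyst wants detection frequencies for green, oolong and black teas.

A hasty report that called these counts inflated by the search would discount valid scores. The reason follows from how a score arises.

A scan contains fragments of whatever was isolated, plus noise. Write the reference intensities as a and the scan intensities as b. After one-to-one peak pairing, cosine = Σ(aᵢbᵢ)/√(Σa² × Σb²).

Now split Σb² into a paired part P and an unpaired part U. Unpaired peaks contribute nothing to the numerator, so deleting them multiplies the cosine by √((P + U)/P). If U equals 3P, a score of 0.45 becomes 0.90. An indexed search that simplifies spectra can therefore promote poor matches, and its hits all need rescoring against the originals.

This script, however, uses complete peak lists. U is already in the denominator, and recalculation would return the same numbers.

The analyst should therefore use the reported hits, join the tea labels, and divide the extracts with a match by the extracts searched for each tea type. The identities remain putative, since flavonoid isomers can fragment alike.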